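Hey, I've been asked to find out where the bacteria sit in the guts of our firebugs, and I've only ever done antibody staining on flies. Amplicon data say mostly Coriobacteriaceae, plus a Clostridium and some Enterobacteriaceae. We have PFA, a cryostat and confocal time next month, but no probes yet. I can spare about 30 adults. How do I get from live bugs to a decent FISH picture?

I'd do 16S FISH on cryosections of dissected guts, concentrating on the M3 midgut region, where firebug Coriobacteriaceae mainly live.

Order probes now: EUB338 mix in Cy5, a Coriobacteriaceae probe in Cy3 and NON338 negative controls in both dyes. Kaltenpoth and colleagues have published firebug symbiont probes, which you should check against your sequences. Add the other groups once this works.

- Use five bugs for practice, ten for optimization and fifteen for imaging.
- Chill them, dissect in PBS and fix intact guts in 4% PFA for four hours at 4°C.
- Wash, sink in 30% sucrose, freeze in OCT and cut 10 µm sections onto adhesive slides. Photograph each gut's orientation first.
- Dry, dehydrate through 50, 80 and 100% ethanol, then compare 10 and 30 minutes of lysozyme (5 mg/ml, 37°C) to open Gram-positive walls.
- Hybridize for three hours at 46°C in a humid chamber with 5 ng/µl probe in 0.9 M NaCl, 20 mM Tris, 0.01% SDS and the probe's published formamide concentration.
- Wash for 15 minutes at 48°C in matching wash buffer, rinse in cold water and mount with DAPI.

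Rinse gently because gut contents detach easily, and image an unprobed section to recognize autofluorescence. Test probes on an M3 smear before your confocal booking. If the Gram-positives stay dim, try ethanol fixation, and if contents keep falling out, embed in Technovit 8100.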